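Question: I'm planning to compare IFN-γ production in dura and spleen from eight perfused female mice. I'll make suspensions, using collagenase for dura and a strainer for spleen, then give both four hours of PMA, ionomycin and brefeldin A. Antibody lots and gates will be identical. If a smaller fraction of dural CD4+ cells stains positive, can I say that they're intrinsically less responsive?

Best answer: You would be testing function immediately after breaking up a tissue, and recently disturbed cells often underperform. Freshly cut pancreatic slices, for instance, give a weaker insulin response than rested ones, probably from the stress of slicing.

In your dural samples the disturbance is digestion, and suspensions reportedly survive the ensuing stimulation poorly. Your percentage would describe only the survivors. Selective death could push it either way, and losing the producers would mimic exactly the unresponsiveness you propose.

Before making that claim, put the dura through stimulation intact and leave digestion until afterwards. One laboratory finds this substantially kinder to viability, although the gain is unquantified. Use 20 ng/mL PMA and 1 µg/mL ionomycin with brefeldin A for four hours at 37°C, then digest for 30 minutes. Keeping brefeldin A in the digest is sensible, though untested. Continue stimulating spleen in suspension, and acknowledge in your comparison that only the dura was stimulated whole.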